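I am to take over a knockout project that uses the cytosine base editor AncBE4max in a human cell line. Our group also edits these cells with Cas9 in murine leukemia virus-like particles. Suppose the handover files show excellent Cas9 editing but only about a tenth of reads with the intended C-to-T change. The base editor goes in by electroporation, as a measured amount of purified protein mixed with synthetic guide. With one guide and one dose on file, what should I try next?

Most people would titrate the dose and try a few more guides. Is there any reason for me to do something else first?

Good Cas9 editing beside poor base editing does remind me of a supply problem. When murine leukemia virus-like particles are made in human cells, the native Gag coding sequence can limit the amount of a Gag-fused base editor in the preparation. The enzyme then looks weak although the backbone serves Cas9 well. If that were my route, I would blot for editor and p30, and try human-codon-optimizing the fusion's Gag if the ratio were low.

But my editor is purified protein, and I pipette a known amount into the cuvette. Its supply never depends on a producer cell expressing Gag. There is nothing to recode, so ordinary troubleshooting applies.

First, I will check where the target C sits. This editor works best at roughly protospacer positions 4 to 8, counted from the end farthest from the PAM, and it disfavors a C that follows a G.

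Second, I will order alternative guides that create a suitable stop codon, along with a guide known to work with this editor. That control will separate a difficult site from a general failure.

Third, I will run a dose series with a fresh protein aliquot, holding the guide-to-protein ratio and cell number constant. I will include mock-treated cells and record viability.

Fourth, I will sequence the targets after about three days, scoring the intended change, bystander edits and indels separately.

If the control guide also fails, I will check protein activity and electroporation settings. If only my target fails, I will change the guide or choose a deaminase that suits its context. I am ordering the guides and going ahead with the titration.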